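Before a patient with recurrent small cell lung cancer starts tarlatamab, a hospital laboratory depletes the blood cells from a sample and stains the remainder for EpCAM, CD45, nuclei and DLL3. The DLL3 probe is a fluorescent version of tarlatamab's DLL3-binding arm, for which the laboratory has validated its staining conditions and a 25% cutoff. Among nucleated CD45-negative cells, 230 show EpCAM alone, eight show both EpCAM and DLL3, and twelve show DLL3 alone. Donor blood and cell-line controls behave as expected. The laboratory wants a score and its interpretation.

The score follows from how a cell comes to be counted.

1. Establish what produces the signal. A cell lights up when it displays enough of the probe's epitope. With an antibody to DLL3's cytoplasmic tail, altered splicing could leave a cell dark even though it retains the drug's extracellular site. Here the probe is the drug's own binding arm, so a tail change that spared drug binding would also spare staining. The result can be read directly, without another domain stain or tail sequencing.

2. Separate signal from background. Some fluorescence arises without DLL3, so healthy donor blood sets the level that a positive cell must exceed. The positive cell line shows that the probe worked. Both controls passed.

3. Define the denominator. Depleting blood cells retains tumor cells whether or not they carry epithelial markers. Nucleated cells lacking CD45 therefore count as circulating tumor cells if they show EpCAM, DLL3 or both. The total is 230 + 8 + 12 = 250.

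4. Define the numerator. Every one of those cells with DLL3 signal belongs in it, giving 8 + 12 = 20. Requiring EpCAM would wrongly discard more than half of the positives.

5. Divide and compare. The score is 20 / 250 = 8%, well below the 25% cutoff. Cutoffs need revalidation when the reagent changes, but this one was validated for the probe in use.

6. Report the finding. Suitable wording is: "The sample is DLL3-low, with the tarlatamab-binding epitope detected on 20 of 250 circulating tumor cells (8%)."

7. State the remaining limits. Dark cells may carry DLL3 below the detection limit, and one blood sample may not represent every tumor site. A low score makes benefit less likely on average, but the clinical evidence is still limited, so it should inform the treatment decision without settling it alone.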